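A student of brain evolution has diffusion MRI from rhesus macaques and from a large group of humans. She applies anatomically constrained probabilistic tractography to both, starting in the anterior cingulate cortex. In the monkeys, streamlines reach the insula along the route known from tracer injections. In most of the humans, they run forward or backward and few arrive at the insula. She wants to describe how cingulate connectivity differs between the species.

**Question 1. Can she conclude that humans have largely lost this connection?**

She cannot. The human route crosses the cingulum, forceps minor and anterior thalamic radiation. These bundles dominate the orientation distributions and carry streamlines away, and probabilistic sampling does not remove that bias.

**Question 2. How can she give the route a fair chance?**

She should align the human scans in both position and orientation, then sample a few hundred common directions in the deep frontal crossing region. For each voxel v and direction d, she computes the standard deviation across people. She replaces each native amplitude with F(v,d) / SD(v,d), which boosts faint orientations that people share, and repeats tracking with the same settings. Only well-aligned white matter should be altered.

**Question 3. What would make the outcome credible?**

Recovered streamlines should cross laterally and turn back through the extreme capsule, matching the tracer anatomy. Gains should favor insular and ventrolateral prefrontal targets, since equal gains everywhere suggest flattening. The method lacks human ground truth and is untested with multi-tissue deconvolution, so she should present corrected and uncorrected maps.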